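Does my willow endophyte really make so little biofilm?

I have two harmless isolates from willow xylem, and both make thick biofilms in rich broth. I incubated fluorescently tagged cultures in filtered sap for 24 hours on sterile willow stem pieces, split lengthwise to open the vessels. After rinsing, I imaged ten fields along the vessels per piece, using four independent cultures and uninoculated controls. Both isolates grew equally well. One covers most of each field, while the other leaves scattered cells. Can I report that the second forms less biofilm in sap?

Best answer: Yes, your measurements support that reading.

A low value in sap deserves suspicion when a xylem bacterium has been offered only bare glass or plastic. Those materials lack the cellulose-rich wall it normally attaches to, so a capable strain can look poor even though it does well in broth. In that situation, you would try a cellulose-like coating before believing the result.

Your cells, however, were sitting on opened willow vessels. They already had the wall that such a coating imitates, so there is no missing surface to supply.

Go ahead with the ordinary analysis. Use the uninoculated pieces to set a threshold above the wood's own fluorescence, and apply it to both isolates. For each field, divide the area covered by bacteria by the vessel area examined. Average the fields within each culture, then compare the isolates using those four values apiece. Report the difference with a confidence interval, show the growth data beside it, and state that it applies to 24 hours under your incubation conditions.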